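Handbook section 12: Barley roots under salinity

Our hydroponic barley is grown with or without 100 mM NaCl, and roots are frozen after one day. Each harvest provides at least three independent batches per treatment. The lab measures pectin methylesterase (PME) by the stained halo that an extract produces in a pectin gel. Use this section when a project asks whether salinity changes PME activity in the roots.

Running both groups' extracts on one gel is customary, but extraction replaces the ions around the enzyme. If salt stimulates existing PME, the halos can match anyway.

1. Extract with 500 mM KCl, so controls never receive NaCl. Equalize buffer volumes, because potassium also affects PME.
2. **Split every extract between gels supplemented with water or 100 mM NaCl.** This step matters most, because it tests direct activation. Load 5 µg protein, incubate overnight at 37°C, stain with ruthenium red and compare halo areas within extracts.
3. Include boiled extract on each gel, since additives could alter staining.
4. Compare treated and control extracts on unsupplemented gels to assess extractable activity separately.
5. Dot-blot hot-water extracts of alcohol-insoluble residue, at 5 µg sugar per spot, with 2F4 and JIM5 antibodies. These detect de-esterification that occurred in the root. Include roots co-treated with the inhibitor epigallocatechin gallate to test dependence on PME.

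Larger halos with salt, unchanged extractable activity and inhibitor-sensitive de-esterification support activation, without proving it. The evidence comes from Arabidopsis seedlings, so run a salt dose series for barley.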